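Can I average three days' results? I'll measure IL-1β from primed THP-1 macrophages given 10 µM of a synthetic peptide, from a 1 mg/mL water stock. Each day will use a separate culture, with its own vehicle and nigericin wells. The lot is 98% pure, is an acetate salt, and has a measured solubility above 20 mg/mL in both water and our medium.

Best answer: Daily shifts in responsiveness are the standard worry, but your same-day controls track them.

A peptide stock in water does recall candidalysin, which can stay as microparticles, look too weak, and probably trigger NLRP3 artefactually. Averaging would preserve that bias. Labs differ on it, so candidalysin users should start with neat DMSO, test around 1 µM and below, and check for particles.

That problem requires undissolved material, however, and your stock is at least twentyfold below its measured solubility limit. The final dose is lower still.

Keep the water stock. Average replicate wells within each day, and analyse the three cultures as independent replicates, each paired with its own vehicle control.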